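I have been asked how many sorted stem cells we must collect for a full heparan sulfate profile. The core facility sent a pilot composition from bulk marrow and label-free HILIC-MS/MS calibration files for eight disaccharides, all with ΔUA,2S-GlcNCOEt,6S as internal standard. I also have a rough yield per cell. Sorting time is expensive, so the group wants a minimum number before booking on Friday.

A quick estimate based on the fragile trisulfated disaccharide could leave us badly short of cells. The limiting analyte may be ΔUA,2S-GlcNAc,6S, because our very similar internal standard can put background in its channel. Its floor might be an order of magnitude higher. That is too uncertain to budget on, so I need our own value.

I will request solvent injections and replicate spike-only vials before any strong standards, with all transitions extracted. A second spike level will show whether background follows the internal standard. If so, reducing the spike as far as precision allows, or changing lots, may be cheaper than sorting more cells. Higher resolution would not help if the cause is an impurity identical to the analyte.

With the spike settled, I will calculate each quantification limit as 10s/slope, taking s from the scatter of spiked-blank area ratios, as a standard deviation, and the slope from ratio against pmol. Then cells needed = limit/(recovered pmol of that disaccharide per cell × fraction injected). Once low replicates confirm the limits, the largest answer sets the booking.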